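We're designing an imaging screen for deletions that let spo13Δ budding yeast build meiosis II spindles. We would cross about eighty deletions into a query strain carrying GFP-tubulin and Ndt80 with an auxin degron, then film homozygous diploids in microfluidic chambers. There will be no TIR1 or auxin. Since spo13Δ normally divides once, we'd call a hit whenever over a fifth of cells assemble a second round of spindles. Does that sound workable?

With that query strain, expect nearly everything to pass. The degron drops Ndt80 to around a tenth of its usual level without needing TIR1, and about half of spo13Δ cells then carrying it divide twice. A tagged wild type would look almost normal in your movies.

Rebuild the query with native NDT80, keeping GFP-tubulin, and screen in that. This is the change that matters most. Simply raising the threshold would identify effects in the tagged background only. For example, ama1Δ would stand out because most tagged spo13Δ ama1Δ cells divide twice, although the untagged double mutant divides once.

Film tagged and untagged spo13Δ controls in neighboring chambers, and set your threshold from the untagged one. Measure their Ndt80 at equivalent stages with an antibody to the protein, which will detect both forms.

Then film each candidate with and without the tag, including any tagged strains you have already built. File those that help only with the tag as modifiers of that background, and advance those that rescue without it as suppressors.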